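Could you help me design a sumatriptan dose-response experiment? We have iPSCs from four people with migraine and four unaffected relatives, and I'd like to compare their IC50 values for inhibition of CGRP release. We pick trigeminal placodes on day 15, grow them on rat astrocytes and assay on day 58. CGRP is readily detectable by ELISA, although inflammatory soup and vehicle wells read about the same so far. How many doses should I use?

An IC50 fitted now would not describe inhibition of evoked release, because your soup is evoking none. Picking removes the surrounding flat cells that apparently maintain peptidergic fate. Astrocytes restore basal CGRP without restoring the soup response.

1. Rebuild the cultures first. At about day 15, dissociate each complete dish with Accutase, flat cells included, and plate 200,000 cells/cm² on Matrigel.
2. Grow them to day 55 or beyond with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
3. Qualify every donor, since the evidence is sparse and comes from healthy lines. Look for CGRP-positive neurons and a severalfold rise after 24 hours of soup, with forskolin matched throughout.
4. Check that 10 µM sumatriptan, present from an hour before stimulation until collection, reduces that rise.
5. Then try about eight log-spaced doses. Calculate percent inhibition as 100 × (soup − soup with drug)/(soup − vehicle), and fit curves from independent differentiations before comparing donors.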